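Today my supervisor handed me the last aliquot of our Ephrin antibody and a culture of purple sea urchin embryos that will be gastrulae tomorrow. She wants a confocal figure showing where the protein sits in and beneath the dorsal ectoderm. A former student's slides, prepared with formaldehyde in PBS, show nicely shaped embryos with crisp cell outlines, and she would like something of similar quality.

Those attractive slides are probably missing most of the signal. Ephrin lies mainly on cytonemes, actin-containing threads running up to 15 µm into the blastocoel. Formaldehyde in PBS or seawater loses them, as does methanol, yet the right cells still light up.

So the thing to change is the fixative. I need 20 minutes in PEM fixative, which probably helps by removing calcium and steadying the cytoskeleton. I will make fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8. Since seawater calcium uses up EGTA, I will draw off nearly all the water before adding at least 20 volumes at room temperature. Gentle PBS washes follow.

The amounts and temperature are borrowed from general practice. Before touching that aliquot, I will compare PEM with seawater formaldehyde on spare embryos, using phalloidin to look for long projections.

For the figure, I want the ectoderm in profile with at least 15 µm of blastocoel. Ephrin threads should contain actin, and ventral threads should lack Ephrin.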